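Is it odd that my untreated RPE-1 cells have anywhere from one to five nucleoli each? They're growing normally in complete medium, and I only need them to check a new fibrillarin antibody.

No, one to five is normal for RPE-1. Nucleoli reform around several rDNA clusters after mitosis and then fuse, so the number varies in a growing culture. Go ahead with the antibody test.

- Fix in 4% PFA for 10 minutes, permeabilise in 0.5% Triton X-100 for 5 to 10 minutes, and try the suggested dilution plus twofold either side, with a no-primary control.
- Expect granular staining within the DAPI-poor nucleoli. Occasional small dots elsewhere in the nucleus are probably Cajal bodies, which also contain fibrillarin.
- If staining is weak, try methanol fixation for 10 minutes at −20 °C.

For extra confidence, give one coverslip 50 ng/ml actinomycin D for two to three hours. Real fibrillarin signal will gather into caps at the nucleolar edge.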